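Ten days after the last dose of a virus-vectored cancer vaccine, a mouse may show almost no killer T cells against the tumor self-antigen, yet have a clear response at a month. Possibly the starting cells are rare. I note that an early screen would throw that antigen out.

My other reading concerns β-galactosidase injected into mouse brain ventricles. Hippocampal neurons don't stain for it until about two days, although cultured cells do within hours. The biology is unrelated, but both times a timetable taken from something faster yields a false negative.

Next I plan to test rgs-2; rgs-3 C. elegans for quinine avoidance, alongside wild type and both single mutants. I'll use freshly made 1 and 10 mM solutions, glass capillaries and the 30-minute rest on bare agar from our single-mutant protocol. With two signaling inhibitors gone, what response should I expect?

I'm also borrowing a timetable, so any lag will pass for a loss. My single mutants are the cultured cells, and my double may be the neurons. The reading can't tell me the timing, but that is known: singles turn from defective to hypersensitive by 30 minutes off food, and the double at 45 to 60. I should expect it to look misleadingly insensitive.

I'll change the plan to cover 10, 30, 45 and 60 minutes for every genotype, with new worms each time and buffer beside both doses. Wild type goes in at every point because hunger lowers its avoidance. I'll plot the differences from it, carry on if they're still rising, and only then describe the double's phenotype.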